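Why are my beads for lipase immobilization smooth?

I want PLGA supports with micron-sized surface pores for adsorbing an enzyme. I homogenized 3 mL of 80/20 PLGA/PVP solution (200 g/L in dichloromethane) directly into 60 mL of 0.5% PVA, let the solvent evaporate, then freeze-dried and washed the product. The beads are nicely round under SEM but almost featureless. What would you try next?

Best answer: Cut the polymer solution to 1.2 mL, which is 2% of your bath volume. You are at 5%, and this blend gives micron-scale pores only around 2–2.5%, losing them from about 3%. Don't retreat below dichloromethane's water solubility (roughly 1–1.5%) to harden the droplets faster, because that undershoots and leaves submicron pores. The exact range is not well established across formulations, so try 0.9, 1.2, 1.5 and 1.8 mL in separate 60 mL baths. Change nothing else, and choose by measuring pores on several beads per batch.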